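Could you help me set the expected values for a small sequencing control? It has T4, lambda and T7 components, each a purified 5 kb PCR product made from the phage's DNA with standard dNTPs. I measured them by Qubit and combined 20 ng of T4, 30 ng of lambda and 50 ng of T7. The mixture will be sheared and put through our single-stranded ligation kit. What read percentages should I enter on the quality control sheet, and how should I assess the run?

Enter 20% for T4, 30% for lambda and 50% for T7.

The name T4 is a reason to pause, because DNA extracted from the wild-type phage carries glucosylated hydroxymethylcytosine. Qubit seems to register only about a third of that material, so people add more than they intend. Single-stranded ligation then recovers it reasonably well, and a minor T4 component ends up with roughly two to three and a half times its planned share. It is multiple displacement amplification that loses such DNA badly.

Your T4 component, however, was made by PCR with standard nucleotides. The copies contain ordinary cytosine, and any original template is a negligible part of their mass. The dye should respond to all three products alike, so you can proceed in the usual way.

1. Confirm on a gel that each product is a single band. Qubit also counts unwanted double-stranded products, which would make the intended amplicon seem more plentiful than it is.
2. Check that the readings were within the assay's range and that the volumes were large enough to pipette accurately.
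3. Calculate each expected share as its Qubit mass divided by the 100 ng total, with no correction factor. Because the products are equally long, these are also their shares of molecules.
4. Shear the pool and prepare replicate libraries, so that you can see how much the preparation itself varies.
5. Trim the reads and map them to the three amplicon references. Divide each count by the total mapped to all three.
6. Compare those fractions with 20%, 30% and 50%. If a departure exceeds the replicate scatter, remeasure the stocks and review the dilutions, then inspect coverage for effects of base composition or shearing.

Revisit these targets if you ever replace the T4 amplicon with DNA extracted directly from phage particles.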